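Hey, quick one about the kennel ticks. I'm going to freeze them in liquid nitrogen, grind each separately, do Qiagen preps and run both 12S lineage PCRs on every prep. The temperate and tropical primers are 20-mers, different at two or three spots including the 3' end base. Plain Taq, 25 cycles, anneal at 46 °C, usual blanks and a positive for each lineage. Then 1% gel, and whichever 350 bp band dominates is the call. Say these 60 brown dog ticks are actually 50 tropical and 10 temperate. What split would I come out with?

My first thought is that 46 °C sounds permissive for primers differing at only two or three bases, so each might amplify the other lineage. But my sense of a normal annealing temperature comes from DNA of roughly balanced base composition, and tick mitochondrial 12S is very AT-rich. A 20-mer from it probably melts somewhere around 50 °C, which makes 46 °C reasonable. The 3' mismatch also hinders extension, and plain Taq has no proofreading activity to remove it.

Some mismatches do leak, and once one is extended, its product amplifies normally. To spoil the call, though, the wrong reaction would have to catch up with the right one on the same prep. I'd expect it to lag by several cycles or more, and stopping at 25 cycles limits its chance to catch up at plateau. A faint second band wouldn't change which dominates, and running each positive with both primer sets would show that margin.

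I also wonder about blood, since column preps work best on modest amounts of tissue and kennel ticks can be engorged. The washes remove most haem, however, and the mitochondrial target is abundant. Any remaining inhibition would affect both reactions, giving an occasional blank to dilute and repeat rather than a switched lineage.

So I'd expect you to come out with 50 tropical and 10 temperate, or very close to it. The 1% gel is adequate because you are comparing 350 bp bands in separate lanes.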